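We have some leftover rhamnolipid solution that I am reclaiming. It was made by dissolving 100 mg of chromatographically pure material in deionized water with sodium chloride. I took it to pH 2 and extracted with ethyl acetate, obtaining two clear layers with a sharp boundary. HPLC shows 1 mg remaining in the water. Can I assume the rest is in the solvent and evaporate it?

Rhamnolipid that leaves the water does not always reach the solvent. In culture supernatants, an interphase, probably made of proteins and peptides, can hold it back, which makes careful pH selection and an organic-phase assay necessary.

Your solution, however, was made from pure compound, salt and water. It has no protein to build that layer, and the sharp boundary agrees. Ordinary subtraction is sound here, so about 99 mg should be in the ethyl acetate. There is no reason to readjust the pH. Collect the upper layer, dry it and evaporate as planned.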